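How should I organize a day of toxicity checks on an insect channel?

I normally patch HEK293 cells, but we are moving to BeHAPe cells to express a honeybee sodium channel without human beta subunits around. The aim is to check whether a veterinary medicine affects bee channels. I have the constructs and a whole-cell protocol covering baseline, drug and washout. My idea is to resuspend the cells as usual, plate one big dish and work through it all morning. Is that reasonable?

You could easily end up blaming the bee channel for failed seals, or the drug for a deteriorating recording, when the host cells are responsible. BeHAPe cells develop blebs after fresh medium or pipetting shear, and they keep their shape for only about half an hour in bath solution.

Make conditioned medium first, allowing over a week. Let BeHAPe cells reach confluence in IMDM with 10% serum, leave them in culture seven more days, then filter the medium (0.22 µm) and keep it at 4°C.

On the eve of recording, 24 hours after transfection, lift with Versene. Use conditioned medium for washing, resuspension and plating. Put the suspension straight through 10 µm nylon mesh so that you hardly need to pipette, and seed lots of sparse 35 mm dishes.

Next day, switch just one dish to bath. Sealing, baseline, drug and washout must all fit into those 30 minutes, so budget one cell per dish. This is one lab's qualitative experience, so try a vehicle-only session to check seals and stability with your construct.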